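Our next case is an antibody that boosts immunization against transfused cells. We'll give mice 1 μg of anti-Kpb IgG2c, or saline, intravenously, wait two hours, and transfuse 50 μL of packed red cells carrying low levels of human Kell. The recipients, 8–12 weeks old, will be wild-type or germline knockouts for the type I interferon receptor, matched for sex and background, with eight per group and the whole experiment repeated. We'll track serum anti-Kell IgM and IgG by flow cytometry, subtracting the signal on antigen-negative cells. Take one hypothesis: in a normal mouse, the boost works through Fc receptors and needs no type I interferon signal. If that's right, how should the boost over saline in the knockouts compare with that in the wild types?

Anti-Kpb binds Kell on the transfused cells, and its IgG2c tail engages activating Fc receptors on phagocytes and dendritic cells. This can increase antigen uptake and presentation, and so strengthen the recipient's own antibody response. Removing the type I interferon receptor blocks signalling by interferons alpha and beta while leaving the Fc receptors in place.

We might wonder whether mice that have always lacked the receptor could have developed a substitute pathway. For that to mislead us, interferon would have to contribute to the boost in normal mice, with something else taking over its job in the knockouts. Under our hypothesis, there is no such job to take over. Compensation could matter when arguing backwards from a preserved boost, but it does not alter this prediction.

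We should therefore expect the boost to persist in the knockouts, at about the same size as in the wild types. In both genotypes, antibody-treated mice should make more anti-Kell than their saline controls, most clearly in the IgG response. Absolute levels need not match, since interferon signalling can affect the underlying response to transfusion. We compare each treated group with saline controls of its own genotype, and estimate the genotype-by-treatment interaction across both experiments, using a log scale where signals are clearly above background. Similar boosts would fit the hypothesis, whereas a reproducible loss of the boost in the knockouts would count against it.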